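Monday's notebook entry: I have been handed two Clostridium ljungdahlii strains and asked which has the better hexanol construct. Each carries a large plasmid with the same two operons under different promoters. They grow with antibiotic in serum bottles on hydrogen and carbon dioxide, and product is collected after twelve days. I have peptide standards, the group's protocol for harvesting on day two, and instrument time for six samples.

Above all, I need to harvest as each strain enters stationary phase. On day two they could look equal, even if one later loses expression despite the antibiotic. That loss could be the very difference I am after.

I will find both plateaus in pilot bottles, keep gas replenished, and collect triplicates before density declines, with matched antibiotic and pH regimes. Then I will compare enzyme per microgram of soluble protein, by operon and in total. This timing is unproven for two plasmids in bottles, so final hexanol titers get the last word.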